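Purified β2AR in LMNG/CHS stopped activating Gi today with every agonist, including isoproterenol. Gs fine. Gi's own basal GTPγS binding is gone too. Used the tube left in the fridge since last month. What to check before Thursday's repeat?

My best bet is that the Gi has died, assuming that was the tube in the fridge. Basal GTPγS binding needs neither receptor nor agonist, so losing it points to the G protein, and a month at 4 °C is long enough for it to oxidize, aggregate or degrade. The normal Gs response clears the receptor, agonists and shared reagents.

Before Thursday, I'll compare the old tube with a fresh aliquot from the −80 °C freezer, without receptor. I'll follow GTPγS binding for 60 minutes at 30 °C, including a no-protein blank and a control with excess unlabeled GTPγS.

- If only the fresh Gi binds, storage was the problem and I'll discard the old tube. Adding more GDP or reducing agent is unlikely to revive it.
- If neither binds, I'll remake anything used only for Gi and check the dilution. Too much GDP suppresses binding, as does too little free magnesium, so I'll retest with about 5 mM MgCl2 and no added GDP.
- If both still fail in fresh buffer, the frozen stock is suspect too. I'll look for degradation on a gel and try another batch or borrow some, since a normal band won't prove that it's active.

Once basal binding is back, I'll run a few receptor reactions with and without 10 µM isoproterenol, with Gs alongside. β2AR couples less efficiently to Gi, so my earlier Gi runs are the benchmark. If I can't find active Gi by Wednesday, I'll postpone that half of the repeat and save the receptor.

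On Thursday, I'll thaw a new aliquot from the batch that passed, keep it on ice, spin out any aggregates and dilute it just before use. Future preps will be snap frozen in single-use aliquots with about 10% glycerol, 10 µM GDP, 1 mM MgCl2 and 100 µM TCEP, and anything thawed gets the date on its lid.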